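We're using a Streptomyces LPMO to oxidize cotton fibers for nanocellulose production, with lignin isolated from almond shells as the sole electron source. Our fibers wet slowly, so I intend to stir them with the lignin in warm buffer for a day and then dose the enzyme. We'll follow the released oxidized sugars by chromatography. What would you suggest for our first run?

Keep the lignin dry, then add it to the fibers together with the buffer and enzyme. Its soluble phenolics probably ferry the electrons, but a day's warm stirring with cellulose can leave you with less oxidation, even without draining anything. Don't soak and rinse it either, as little donor activity survives that.

Reports are few and conflicting, and your bacterial enzyme and cotton may behave differently. Try both schedules in replicate with identical enzyme exposure. Adopt the long stir only if its blank-corrected oxidized sugar signal, divided by the fresh mixture's, is around one or higher.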